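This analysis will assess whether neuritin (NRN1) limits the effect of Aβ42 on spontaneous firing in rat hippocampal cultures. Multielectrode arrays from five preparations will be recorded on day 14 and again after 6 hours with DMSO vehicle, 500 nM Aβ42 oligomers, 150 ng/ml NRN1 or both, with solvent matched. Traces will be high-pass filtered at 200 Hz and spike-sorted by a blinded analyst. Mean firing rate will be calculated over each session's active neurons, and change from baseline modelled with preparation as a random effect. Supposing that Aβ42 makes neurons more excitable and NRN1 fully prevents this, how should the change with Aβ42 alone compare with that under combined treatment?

Firing should rise more from baseline with Aβ42 alone than with combined treatment. If prevention is complete and NRN1 has little effect of its own, the change in the combined group should be close to that with vehicle.

Each array serves as its own baseline, which accounts for much of the variation in cell density and electrode coverage. Drift over six hours, handling and solvent are shared by all groups, so the vehicle change, which need not be zero, is the reference.

Because the mean covers each session's active neurons, a change in which neurons are detected could move it. In particular, Aβ42 might bring quiet cells over the activity threshold and dilute the increase. To cancel a 30% rise, however, the active population would have to grow by at least 30%, with the newcomers barely firing. Greater excitability should also move already active cells to higher rates, and the same electrodes sample the same cells only hours apart. Recruitment is therefore more likely to trim the difference than to erase or reverse it.

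The main comparison will be Aβ42 alone minus combined treatment, reported with its confidence interval and expected to be positive. The NRN1-only group will show whether NRN1 lowers firing independently. Full prevention will be supported if Aβ42 raises firing relative to vehicle, while the combination closely matches NRN1 alone, with an interval narrow enough to exclude a meaningful remaining increase.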